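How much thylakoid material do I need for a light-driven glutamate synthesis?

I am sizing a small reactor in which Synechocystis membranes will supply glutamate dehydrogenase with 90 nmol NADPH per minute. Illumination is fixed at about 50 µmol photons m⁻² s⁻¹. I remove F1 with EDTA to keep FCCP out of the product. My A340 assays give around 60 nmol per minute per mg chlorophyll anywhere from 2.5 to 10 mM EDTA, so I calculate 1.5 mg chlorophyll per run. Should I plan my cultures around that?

Add purified phycobilisomes back to your stripped membranes and remeasure before sizing anything. Your EDTA removes these light collectors together with F1. With so little light, that sacrifices much of what uncoupling gains, making 60 look like a ceiling. Something near 100 is plausible, about twice a typical coupled rate.

To obtain them, extract lysate with 2% Triton X-100 for 30 minutes in 0.8 M potassium phosphate (pH 7.0, 20 °C). Load the clarified extract onto a 0.25–2 M sucrose step gradient, centrifuge (150,000 × g, 16 hours), and recover the blue 0.75–1.0 M zone. In mg/mL, (A615 − 0.474 × A652)/5.34 gives phycocyanin, while (A652 − 0.208 × A615)/5.09 gives allophycocyanin.

For stripping, use 10 mM EDTA and 20 µg chlorophyll/mL in 5% sucrose, 5% betaine, 5 mM ascorbate and 10 mM sodium phosphate, pH 7.5. After an hour at 4 °C, sonicate on ice (6 × 30 seconds, 50% duty). Do two one-hour washes at 150,000 × g, substituting 10 mM MgCl₂ for EDTA there and afterward.

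For the add-back itself, put about 18 µg phycocyanin and 9 µg allophycocyanin, as intact phycobilisomes, into each milliliter containing 5 µg chlorophyll. Keep it dark at room temperature for 20 minutes, pellet, and discard the supernatant. Titrate upward until you gain no more activity. Do likewise for an unstripped portion.

Repeat your dark-corrected A340 measurement at 30 °C with 5 µg chlorophyll/mL, 2 mM NADP⁺, 1 µM ferredoxin-NADP⁺ reductase and 10 µM ferredoxin, which becomes inhibitory at 20 µM. Test the unstripped portion with 2 mM ADP, both with and without 5 µM FCCP. Your production membranes should come close to the FCCP value. Blot for phycobiliproteins and F1, and suspect leftover F1 or damage if they lag despite restored antennae.

Then divide your demand by the new rate. At 100, you would need 0.9 mg chlorophyll, plus separate culture for the antennae. That estimate has a narrow basis, so confirm it in your own vessel before scheduling cultures.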